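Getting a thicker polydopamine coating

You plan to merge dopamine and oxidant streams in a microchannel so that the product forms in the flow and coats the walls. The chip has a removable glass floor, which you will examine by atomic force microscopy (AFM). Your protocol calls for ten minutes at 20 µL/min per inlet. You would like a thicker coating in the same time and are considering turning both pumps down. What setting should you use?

Test a faster flow as well as a slower one before changing the protocol. Slowing the pumps gives the streams longer to react, but that does not guarantee more film. When nitrobenzenediazonium and iodide are co-flowed over graphite for several minutes, slow flow leaves only a monolayer of about 1 nm, as very fast flow does. Intermediate flow gives about twice that in the middle of the channel, and slow flow takes about an hour to come close. The slow-flow shortfall probably comes from byproduct iodine destroying the radicals that build the film. Dopamine chemistry is different, so its best flow could lie on either side of yours.

1. Set up runs at 4, 20 and 80 µL/min per inlet. These are one fifth of your current flow, the flow itself and four times it.

2. Coat two fresh chips at each flow, keeping the concentrations and temperature fixed. Run each for the ten minutes you intend to use, since the ranking after a long run may differ.

3. Rinse and dry each floor in the same way. Scratch through to bare glass and measure the step by AFM. Use the same position every time, such as the centreline halfway along, because thickness can vary along and across a channel.

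4. Image an unscratched area beside each step and record the fraction occupied by holes. A thicker coating is not necessarily a more continuous one.

5. Calculate the mean thickness at each flow and the difference between its duplicates.

If one flow beats the others by more than the spread between duplicates, adopt it. Should the coating still be too thin, try a longer run at that flow first. If no flow wins by that margin, take the one with the fewest holes, and settle a tie in favour of the one that uses the least dopamine.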